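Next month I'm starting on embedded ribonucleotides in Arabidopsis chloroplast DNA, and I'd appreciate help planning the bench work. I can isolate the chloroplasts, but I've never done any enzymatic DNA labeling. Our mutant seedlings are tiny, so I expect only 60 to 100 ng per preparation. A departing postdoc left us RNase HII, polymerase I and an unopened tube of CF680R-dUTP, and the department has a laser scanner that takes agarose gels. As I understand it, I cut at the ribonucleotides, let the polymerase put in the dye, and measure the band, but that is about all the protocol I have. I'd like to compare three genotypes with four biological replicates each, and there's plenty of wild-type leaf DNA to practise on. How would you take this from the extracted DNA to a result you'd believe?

Your outline is right, with two key additions. One is a matched reaction without RNase HII, because polymerase I also labels existing nicks. The difference between the pair is your ribonucleotide signal. The other is cleanup before loading. CF680R-dUTP is bright enough for your small samples, but carries fluorescent impurities that run with DNA and inflate even a well-separated band.

Handle the DNA gently, avoiding alkali and heat, and quantify it fluorometrically. Avoid RNase A at low salt, where it can nick embedded ribonucleotides. Start with 20 ng per reaction, digesting for an hour at 37 degrees. Then, in the same tube, try 30 minutes of labelling at 16 degrees with a few units of polymerase, around 10 micromolar each of dATP, dCTP and dGTP, and 1 micromolar dye-dUTP. Stop with EDTA, pass every reaction, including controls, through a P30 gel-filtration spin column, and run the flow-through on 0.8% agarose for an hour. Scan near 700 nm, then stain with SYBR Gold and divide label by total DNA in the band, since column recovery varies.

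Practise on leaf DNA at that same input, titrating enzyme and labelling time. You want digestion to plateau, signal to scale with DNA, and no-polymerase and no-DNA controls to be blank after cleanup. If they aren't, purify again. A nicking endonuclease makes a good labelling control. If background dominates despite clean blanks, block existing nicks with dideoxynucleotides and clean up before digestion.

Then process each biological replicate as a block containing all three genotypes, with a common reference on every gel. Save a little DNA for qPCR of plastid and nuclear targets, since differing purity could masquerade as a genotype effect.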